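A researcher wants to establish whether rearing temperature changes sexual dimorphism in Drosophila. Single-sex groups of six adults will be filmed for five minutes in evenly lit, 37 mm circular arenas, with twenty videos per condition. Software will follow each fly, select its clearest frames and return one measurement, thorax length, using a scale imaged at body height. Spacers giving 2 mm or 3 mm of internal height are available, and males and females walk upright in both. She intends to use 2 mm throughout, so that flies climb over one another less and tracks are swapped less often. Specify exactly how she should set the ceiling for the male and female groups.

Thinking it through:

What could the ceiling do to a comparison of the sexes? Females are larger, and cool rearing makes flies larger still. A roof that squeezed the biggest animals could distort their measurements and mimic a change in dimorphism. Is that likely here? I doubt it. Both sexes walk upright at 2 mm, and a thorax stands only about a millimetre deep. It is also rigid, so its length does not stretch as the abdomen's does.

Might the low roof restrict behaviour? It could limit jumping, wing raising and mounting. But she is measuring none of these. The groups are single sex, and the software needs only some clear frames from five minutes of film.

What about flies walking on the ceiling? They would be slightly closer to the camera and would show their undersides. That can happen at either height. The narrower gap leaves less room for changes in magnification or focus, and her scale already sits at body height. Choosing the clearest frames should reduce the effect of awkward poses.

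Do swapped tracks matter? They can blend two individuals into one measurement. They cannot mix the sexes, because each arena holds only one. Still, fewer overlaps mean cleaner outlines, which favours her choice.

Would it help to give females 3 mm and males 2 mm? I see no benefit. Any optical or postural effect of height would then be tied to sex, the very difference she wants to measure. Using 3 mm for everyone would avoid that, but would bring more climbing without solving a real problem.

I am confident that her plan is sound. She should use the 2 mm spacer, giving 2 mm from the floor to the underside of the lid, for both male and female groups at every rearing temperature, and film as intended.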